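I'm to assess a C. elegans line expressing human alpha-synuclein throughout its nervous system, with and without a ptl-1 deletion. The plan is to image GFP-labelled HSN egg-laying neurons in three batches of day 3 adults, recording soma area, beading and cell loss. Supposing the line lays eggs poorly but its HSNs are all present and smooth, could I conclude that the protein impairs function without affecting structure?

What bothers me is that a structural change would mostly have to take the form of decay before I recorded it. When detection hangs on one particular aftermath, affected cases without it get filed as normal. Mild Newcastle disease vaccine vectors are undercounted that way, since some cells become infected with hardly any visible damage.

Here a continuous but misshapen axon would pass, and I'd be claiming normal structure without having examined shape.

There is a precedent in APOE4 worms. Their proximal HSN axons become kinked, hooked or elongated during adulthood, and although this resembles misguidance, it tracks egg-laying failure and rescue by ptl-1 deletion. Beading and loss can do so too, but unpredictably. The cause is unknown, so for alpha-synuclein I have only a suspicion.

To settle it, I'll sterilise imaging animals with FUdR from mid-to-late L4, learn normal routes from controls, and score paths at L4, day 1 and day 3. An acquired defect should be rare early, then rank the strains as internal hatching does in fertile siblings. I'll drop soma area, which the deletion affects independently, and keep degeneration as a separate score, confirming any missing cell under Nomarski optics.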